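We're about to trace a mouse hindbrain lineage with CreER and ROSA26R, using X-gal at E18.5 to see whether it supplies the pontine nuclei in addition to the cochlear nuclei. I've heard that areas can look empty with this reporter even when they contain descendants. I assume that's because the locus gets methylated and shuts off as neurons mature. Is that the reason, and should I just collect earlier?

Areas containing descendants can indeed look empty, as is known from the forebrain. General shutdown with maturity doesn't fit, however, because suitable drivers label most adult neurons there. Limited, qualitative evidence suggests ROSA26R misses some neurons that a Tau reporter shows, but nobody knows why. I wouldn't move your collection date on a methylation theory.

Start with recombination. Make sure Cre works efficiently in the progenitors before pontine neurons are born, and try a series of pulse days.

Experience with ROSA26R differs from lab to lab, so examine your own hindbrains with antibodies against β-gal and a neuronal marker, including several embryos and a Cre-negative one. Pontine double labeling that requires Cre would expose an X-gal miss. Weak cochlear labeling would mean revisiting induction.

If the pons stays empty, make a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross with matching tamoxifen, age and section levels, keeping ROSA26R for the progenitors Tau can't show. If pontine neurons turn up across animals and litters, count them in the lineage. If they don't, write that you detected no pontine contribution with that driver, schedule and pair of reporters.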